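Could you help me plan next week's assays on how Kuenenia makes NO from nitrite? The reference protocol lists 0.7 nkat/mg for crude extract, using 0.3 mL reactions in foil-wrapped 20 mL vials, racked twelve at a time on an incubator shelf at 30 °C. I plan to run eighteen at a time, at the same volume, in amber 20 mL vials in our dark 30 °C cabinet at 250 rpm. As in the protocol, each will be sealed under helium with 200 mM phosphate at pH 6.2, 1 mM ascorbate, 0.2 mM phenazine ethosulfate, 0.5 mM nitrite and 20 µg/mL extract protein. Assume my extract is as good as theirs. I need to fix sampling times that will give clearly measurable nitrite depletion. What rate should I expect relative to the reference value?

My first thought is that the same extract quality, chemistry and temperature should give the same rate. At 0.02 mg/mL, 0.7 nmol/s/mg gives 0.014 µM/s, and 0.014 × 3,600 is about 50 µM per hour, assuming one nitrite per NO.

I then check what differs. Amber glass passes some light that foil blocks, and phenazine ethosulfate is photosensitive, but the dark cabinet settles that during incubation. Eighteen sealed vials behave like twelve, and such small volumes warm quickly.

That leaves the 250 rpm. Vials racked on a shelf sound stationary to me, so the shaking is probably new. Could it speed things up? All the reactants are dissolved, so there is no gas to deliver. It might strip inhibitory NO, but 0.3 mL over roughly 3 cm² is only 0.3/3 = 0.1 cm deep, and NO should diffuse out within minutes anyway. I see limited room for gain.

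Could it slow things down? Each vial holds just 20 × 0.3 = 6 µg of protein, with no carrier listed. Shaking would sweep that repeatedly over glass and a constantly renewed gas interface for hours, conditions that can adsorb and unfold dilute proteins. Helium prevents oxidation but offers no protection from this. I can't tell whether this enzyme is susceptible, but nothing stated rules it out, so at 250 rpm I suspect a rate below the reference that falls with time.

I would therefore turn the shaker off and expect roughly the reference rate, 0.7 nkat/mg. I am fairly confident of that for stationary vials, but can't put a defensible factor on shaken ones. I would sacrifice triplicates at 0, 1, 2, 4 and 6 hours. Depletion should be clear by two hours, at about 2 × 50 = 100 µM of the initial 500 µM, although later points may flatten. The remaining three vials would be extract-free blanks taken at six hours, since ascorbate can reduce some nitrite chemically.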